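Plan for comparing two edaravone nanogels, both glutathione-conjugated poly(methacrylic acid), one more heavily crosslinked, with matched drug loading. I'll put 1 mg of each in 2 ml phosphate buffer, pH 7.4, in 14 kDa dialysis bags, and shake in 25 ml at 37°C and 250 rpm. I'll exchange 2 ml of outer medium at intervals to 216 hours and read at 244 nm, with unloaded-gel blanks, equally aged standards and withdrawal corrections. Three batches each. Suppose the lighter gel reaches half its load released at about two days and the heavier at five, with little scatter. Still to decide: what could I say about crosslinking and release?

Both gels sit behind the same membrane, but its delay would not simply cancel if it were the slowest step. Edaravone is only 174 Da, however, and should cross a shaken 14 kDa bag within roughly a few hours. The bag would need to hold it back for days to explain your curves, and identical bags would not create a three-day gap. A free-drug bag would confirm the size of this small lag.

The less exact cancellation is in the aged standards. Edaravone oxidises in neutral buffer, and over nine days at 37°C the loss could be appreciable. Your standards spend the whole period in solution, whereas released drug spends part of it inside the gel, where it may be protected. If ageing lowers the absorbance, the standards would then overcorrect, especially for drug released late. That would make the heavier gel look faster than it is and tend to narrow the gap. To create a false gap, drug would have to decay much faster in the heavier gel, which is unlikely with the same chemistry and loading. Chromatography of a few late samples and the bag contents would establish how much remains intact.

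You can say that, at matched loading, heavier crosslinking slowed edaravone release under these conditions, extending the apparent half-release time from about two days to five, or roughly 2.5-fold, across three batches. The ranking is more secure than the exact times. A tighter, less swollen network is a reasonable explanation, although these curves do not distinguish slower diffusion from stronger drug retention.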